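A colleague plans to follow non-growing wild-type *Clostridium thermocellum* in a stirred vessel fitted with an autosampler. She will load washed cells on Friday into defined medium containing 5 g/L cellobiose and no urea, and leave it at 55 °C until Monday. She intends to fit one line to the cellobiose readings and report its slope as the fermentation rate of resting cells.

The medium needs changing before this runs over a weekend. Cells deprived of nitrogen under these conditions cease fermenting after about a day, with around half their sugar untouched. Her line would blend an active period with a long stall, however often the instrument samples.

Restricting sulfur arrests growth while fermentation proceeds, although it is recommended without a matched test against nitrogen omission. She should restore urea, remove sodium sulfate, and reduce cysteine tenfold to 0.01 g/L. The vessel and sampling lines need thorough deoxygenation, with no sulfide added. She should inoculate anaerobically washed cells at an OD600 of about 0.6 to 0.7 and begin timing at the plateau, about one doubling later.

The analysis needs changing too. Some disappearing cellobiose ends up as free glucose, so rates and yields must use moles of cellobiose consumed less half the moles of glucose released. Fermentation also slows under sulfur limitation, rapidly at 55 °C. She should therefore run the vessel on low sulfur, add glucose and lactate to her measurements, and replace the single slope with rates by interval.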